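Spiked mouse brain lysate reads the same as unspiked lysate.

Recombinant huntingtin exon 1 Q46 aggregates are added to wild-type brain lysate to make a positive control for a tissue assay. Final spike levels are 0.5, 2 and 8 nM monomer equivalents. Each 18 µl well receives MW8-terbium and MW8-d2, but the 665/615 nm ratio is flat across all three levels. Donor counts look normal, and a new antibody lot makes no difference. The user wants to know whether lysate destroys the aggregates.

Likely cause: All three spikes are too dilute. Even in buffer, MW8/MW8 TR-FRET has a floor near 40 nM for recombinant aggregates, with about two log units of range above it. Flat readings at these levels say nothing about destruction. Picomolar limits quoted for this pair apply to electrochemiluminescence, which includes washing.

Remedy: Raise the spike to about 500 nM final. Check that each well contains 3 ng donor and 30 ng acceptor, three times the amounts for 6 µl. Allow one hour at room temperature before reading.

Verification: Prepare twofold series from 2.5 µM to about 20 nM in both buffer and lysate, because performance in lysate cannot be assumed. For each, locate the concentration that gives the blank mean plus three standard deviations. Set the control high in the proportional region. Investigate the lysate only if it suppresses a spike that reads clearly in buffer. Suspect antigen excess if dilution increases the signal.

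If the control must stay dilute, use the washed assay. These figures do not predict sensitivity for native brain aggregates.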